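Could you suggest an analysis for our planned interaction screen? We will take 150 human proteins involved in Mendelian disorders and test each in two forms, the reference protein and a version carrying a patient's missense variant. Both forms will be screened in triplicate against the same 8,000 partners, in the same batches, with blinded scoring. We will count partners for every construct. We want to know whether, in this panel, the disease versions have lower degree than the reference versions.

Most people would begin by subtracting each reference protein's partner count from its variant's count and running a paired test. That is the right analysis here.

Degree comparisons need more care when disease genes are set against other, randomly chosen genes. In human interaction networks those groups differ in functional composition, which produces part of the gap, and claims about disease then need function-matched non-disease controls. Your two groups contain the very same genes. Every kinase or transporter on one side is also on the other, so the mix of functions is identical. Both forms also get the same screen, so a protein's fame gives neither form more chances to collect partners.

Apply one interaction-calling rule to all constructs, and calculate variant degree minus reference degree for each of the 150 proteins. Plot those differences, run a Wilcoxon signed-rank test, and report the median change with its confidence interval. Read a significant downward shift as a loss of detected partners caused by the variants in this panel.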